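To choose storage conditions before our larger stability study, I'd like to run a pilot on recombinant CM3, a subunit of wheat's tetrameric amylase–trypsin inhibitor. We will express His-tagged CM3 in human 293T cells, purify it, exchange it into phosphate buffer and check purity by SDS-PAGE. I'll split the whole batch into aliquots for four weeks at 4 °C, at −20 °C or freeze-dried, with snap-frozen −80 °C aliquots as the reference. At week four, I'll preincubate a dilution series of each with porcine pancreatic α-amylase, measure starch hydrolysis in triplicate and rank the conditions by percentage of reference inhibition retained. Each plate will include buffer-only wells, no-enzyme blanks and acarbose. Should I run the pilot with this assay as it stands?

Let's see what the ranking depends on. You're dividing each sample's inhibition by that of the −80 °C reference, so the assay has to detect inhibition, the reference has to survive, and the CM3 has to inhibit this enzyme in the first place.

The detection looks well covered. Buffer wells define full activity, blanks handle background, and the dilution series guards against comparing saturated responses. Phosphate can shift pH on freezing, but damage from that is part of what you're comparing, and snap-freezing should limit it in the reference.

What tells us the starting material is active, though? SDS-PAGE shows size and purity. Acarbose shows that the amylase can be inhibited by a small sugar analogue, which says nothing about CM3. So we're really relying on the word "inhibitor", and that describes the tetramer. In wheat, CM3 assembles with partners such as CM2 and CM16, and strong amylase inhibition depends on that combination. Your 293T cells won't supply those partners. They may form the disulphides properly if the protein is secreted, but even a well-folded lone subunit could be a poor inhibitor. The target is uncertain too, since these cereal inhibitors discriminate sharply between insect and mammalian amylases.

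Could the dilution series rescue that? It would if CM3 were only somewhat weak and your top concentration high enough, but nothing here establishes that. If the reference inhibited by, say, 3% with a few points of scatter, the percentage retained would be noise divided by noise. You'd discover that at week four with the whole batch committed, unable to tell storage damage from protein that never inhibited. I can't be sure it will be inactive, but I think there is a substantial risk, and an afternoon would settle it.

So I wouldn't start the pilot as it stands. Before splitting the batch, run a dilution series of fresh CM3 against the porcine enzyme with your planned controls, and keep this assay only if you get clear, dose-dependent inhibition with room to measure a loss. If you don't, rank the conditions by recovery of soluble, unaggregated CM3 on size-exclusion chromatography, and describe the result as physical stability.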